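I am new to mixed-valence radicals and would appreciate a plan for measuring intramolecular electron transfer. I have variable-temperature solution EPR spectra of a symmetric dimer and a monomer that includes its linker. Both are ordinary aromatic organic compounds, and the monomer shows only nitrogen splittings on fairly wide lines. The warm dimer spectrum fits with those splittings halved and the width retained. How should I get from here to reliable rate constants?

The main task is to separate unresolved proton structure from the residual line width. Exchange can shrink the proton contribution by up to √2 while adding broadening of its own, roughly 1/T₂ = Δω²/(8k), where Δω is the angular frequency difference between sites. These changes may offset each other, so your fit shows neither that protons are irrelevant nor that you have reached the fast limit.

First, compare near-infrared spectra to confirm that hopping is the right description. Next, collect proton ENDOR on frozen monomer and dimer solutions and check that they agree. Extract isotropic couplings by simulation, testing any DFT estimates against these spectra.

Give each site its nitrogens and most strongly coupled protons, active only when that site is occupied. With exchange negligible, fit the monomer again at each temperature. Carry this smaller width into the dimer simulation and optimize only k.

Leave out temperatures where a delocalized control of similar size broadens. Omitting protons should inflate rates, but that expectation is theoretical, so run both models to check.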